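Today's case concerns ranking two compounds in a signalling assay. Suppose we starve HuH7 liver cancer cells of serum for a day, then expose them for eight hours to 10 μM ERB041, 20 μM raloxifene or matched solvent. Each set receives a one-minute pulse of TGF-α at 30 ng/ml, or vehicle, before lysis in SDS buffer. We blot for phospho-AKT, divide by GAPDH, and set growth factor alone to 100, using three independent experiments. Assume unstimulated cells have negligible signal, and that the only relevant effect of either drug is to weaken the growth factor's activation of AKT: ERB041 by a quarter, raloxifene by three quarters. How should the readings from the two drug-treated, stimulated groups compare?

Each reading is the phospho-AKT signal per unit of GAPDH, expressed relative to TGF-α alone. Because unstimulated cells give negligible signal, there is no basal component to subtract, and the whole reference value of 100 represents activation by the growth factor. Weakening that activation by a quarter leaves 100 × 0.75, while weakening it by three quarters leaves 100 × 0.25.

One possible complication is that GAPDH corrects for loading but does not report how much AKT is present. If eight hours of drug exposure depleted AKT protein, the phospho-AKT band could fall even though the phosphorylated fraction was unchanged. To erase the difference between the drugs, however, ERB041 would have to remove about two thirds of the AKT while raloxifene removed none. AKT is normally a fairly stable protein, and the premise that weakened activation is the only relevant drug effect excludes such a loss. A total AKT blot would support the mechanism in a real experiment, but it is not needed for this prediction.

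The brief pulse also deserves consideration, since AKT phosphorylation may still be rising at one minute. Receptor signalling to AKT is fast enough to give a signal by then, and SDS lysis stops the reaction promptly. With the same timing in every group, sampling before the peak reduces the absolute signal without altering the stated proportions. Handling differences of a few seconds would add scatter, but would be far too small to close a threefold gap.

The ERB041 group should therefore read about 75 and the raloxifene group about 25, provided the bands are within the linear range of detection. Both fall below TGF-α alone, with the raloxifene reading about one third of the ERB041 reading. Raloxifene is the stronger inhibitor at the concentrations tested, although single, unequal doses do not establish relative potency.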